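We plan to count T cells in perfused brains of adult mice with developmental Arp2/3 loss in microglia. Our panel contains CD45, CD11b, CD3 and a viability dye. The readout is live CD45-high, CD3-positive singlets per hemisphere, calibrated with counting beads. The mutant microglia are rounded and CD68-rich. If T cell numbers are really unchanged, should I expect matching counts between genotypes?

Whenever a mutation alters identifying markers, cells can slip out of their gates and distort any figure built on them. Your microglia may well do that. Despite looking reactive, they can remain CD45-low and divide into CD11b-high and markedly CD11b-low populations. A CD11b gate would undercount them and inflate a ratio of T cells to microglia.

Your figure, though, uses CD3-positive events and beads. A microglial cell that loses CD11b is still CD3-negative, so it enters neither term. Expect matching counts, within ordinary variation in animals and recovery. Keep your gate and report T cells per hemisphere as planned.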